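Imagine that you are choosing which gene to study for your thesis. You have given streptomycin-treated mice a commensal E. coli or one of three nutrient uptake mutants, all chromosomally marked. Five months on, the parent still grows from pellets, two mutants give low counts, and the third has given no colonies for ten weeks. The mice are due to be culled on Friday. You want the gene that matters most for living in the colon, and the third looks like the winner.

Notice that your favorite owes its rank entirely to negative pellets. Nobody has looked in the colon. A strain can go undetected in feces for two or three months while gut contents hold ten or even a hundred times the fecal limit. Your mutant might be living in the lower gut and failing mainly higher up, and you would have picked it for the wrong organ.

So make use of Friday. Collect a final pellet from every mouse, including the negative ones. Then take contents from the proximal small intestine, ileum, cecum and colon with clean instruments for each. Weigh, homogenize, dilute and spread them on your fecal selection medium. CFU/g equals colonies times dilution factor times suspension volume, divided by the product of plated volume and sample mass. Inserting one colony gives each sample's limit. Verify colony identity wherever pellet and gut disagree.

Now rank the mutants against the parent by colonic load and fraction of mice positive. Hidden carriage has been documented only narrowly, so let these plates decide whether your favorite keeps its place.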